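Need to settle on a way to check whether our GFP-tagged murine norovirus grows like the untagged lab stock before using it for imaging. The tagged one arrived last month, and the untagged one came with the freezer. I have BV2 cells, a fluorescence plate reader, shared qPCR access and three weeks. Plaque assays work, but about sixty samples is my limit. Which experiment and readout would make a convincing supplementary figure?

I'd run a multistep growth curve in BV2 cells, comparing the two viruses by plaque assay. Low MOI lets small defects compound over several cycles, and reviewers will want infectious titres.

1. In week one, titre both stocks side by side in duplicate. Check their strains too, since MNV-1 and CR6, for example, grow differently. If the freezer stock's history is unknown, ask the sender for the matched parent, or label yours as a lab reference.

2. Infect 24-well plates at MOI 0.001 for an hour, wash twice and add fresh medium. Freeze a separate plate at 0, 8, 16, 24 and 48 hours. This is your main comparison, so raise the dose threefold for both viruses if some wells don't take. Add MOI 0.1 wells at 8, 16 and 24 hours. Do three independent infections on different days, giving forty-eight samples.

3. In week two, freeze-thaw everything equally, clarify and plaque, keeping paired samples in the same assay. Photograph the plaques, since smaller ones can reveal a spreading defect.

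4. Check that the tag survives, using RT-PCR across the insert on the input and 48-hour virus. Noroviruses can lose inserts quickly, and a deletion mutant could give you a misleadingly normal curve.

Plot log10 PFU/mL against time, showing each replicate and the detection limit, with the plaque images and gel alongside. Decide beforehand what counts as similar, say within half a log, and report the differences with confidence intervals, because a nonsignificant test doesn't establish equivalence.

The second dose checks your freezer stock. If passaged, it may carry defective interfering particles, which could slow it even at 0.01 and flatter the tagged virus. The threshold varies by virus and stock, but if it lags only at 0.1, suspect the stock and recheck with a fresh preparation.

That leaves week three and about eight samples for repeats. If your imaging covers only the first infection cycle, replace the 0.1 wells with a single-step curve at MOI 5, sampled at 0, 6, 9 and 12 hours in triplicate, and check the stocks by genome-to-PFU ratio. RT-qPCR is a reasonable fallback, though it also counts noninfectious genomes. The plate reader can't see the untagged virus, but can help you choose imaging times.

A modest lag is common for reporter viruses and usually fine for imaging, provided you report it and stick to low-passage aliquots.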